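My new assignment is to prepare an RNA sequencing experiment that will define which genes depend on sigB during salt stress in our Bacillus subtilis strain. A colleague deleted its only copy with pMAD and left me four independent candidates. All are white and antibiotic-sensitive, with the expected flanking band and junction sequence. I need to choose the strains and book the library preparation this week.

The routine choice would be any clone with a good junction and no vector markers, but those results cannot tell me that sigB is absent everywhere. Construction can leave a copy at another locus, even from a single-copy parent. If it were expressed, real targets could drop off my list. The evidence is slim and gives no rate, but a PCR costs far less than the libraries.

I will colony-purify all four, confirm the locus from outside the arms and check for backbone by PCR. Then I will run the key test, using two primers entirely within the deleted part of sigB, away from retained ends and sequence shared with other sigma factor genes.

I need a band from the parent, a blank without template, and an unrelated locus amplified from each candidate's DNA. Given those, no internal band means that this segment is gone from the genome. A band could be a displaced copy, mixed cells or contamination, so I would restreak, test new DNA and discard repeat positives. I will book libraries only for clones that pass.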